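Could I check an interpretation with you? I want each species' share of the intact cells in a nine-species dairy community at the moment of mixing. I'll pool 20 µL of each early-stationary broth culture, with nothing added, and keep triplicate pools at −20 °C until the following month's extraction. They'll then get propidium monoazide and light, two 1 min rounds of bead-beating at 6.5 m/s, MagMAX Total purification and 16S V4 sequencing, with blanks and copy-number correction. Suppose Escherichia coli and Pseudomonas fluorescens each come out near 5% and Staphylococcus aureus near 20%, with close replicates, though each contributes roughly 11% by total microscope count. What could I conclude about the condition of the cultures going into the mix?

What catches my eye is that the pools spend a month at −20 °C without cryoprotectant before they see propidium monoazide. The dye reports membrane integrity when it is added, so it will also exclude cells damaged by freezing and thawing. Would that shift the proportions? Equal losses would cancel, but Gram-negative rods such as E. coli and P. fluorescens generally suffer much more from slow freezing than S. aureus does. As a rough illustration, if 20% of those rods and 80% of the staphylococci stayed intact, you would get your fourfold gap from equally healthy cultures. Close replicates don't help, because all three pools undergo the same injury, and neither blanks nor copy-number correction would reveal it.

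So you couldn't conclude that those two cultures went in with more damaged cells, since storage alone could produce the pattern. I would treat the fresh pools with dye and light immediately after mixing, then pellet and freeze them. A parallel pool without dye would show how much each share changes when initially damaged cells are excluded.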